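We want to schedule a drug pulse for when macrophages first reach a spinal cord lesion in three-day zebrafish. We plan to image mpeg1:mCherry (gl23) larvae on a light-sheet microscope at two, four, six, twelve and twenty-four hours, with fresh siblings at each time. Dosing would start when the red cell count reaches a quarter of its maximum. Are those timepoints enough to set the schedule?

Bleaching is the usual fear in a time course, but each of your fish is imaged only once.

I'd look instead at the use of one marker to stand for one population throughout a changing response. A marker with a second carrier gives the sum of two curves, which needn't move together. In chromatin work, the protein MPP8 is used to track the silencing complex HUSH, but it also binds independently, and can increase where HUSH is being lost.

For you, the possible second carrier is the neutrophil, which generally peaks at wounds before the macrophage. Red neutrophils would lift the early part of your curve, so you could dose too soon and dismiss a useful drug. Closer timepoints wouldn't reveal that.

The gl23 line is known to label a subset of neutrophils. Alongside mpx:GFP (i114), these account for about 14% of labelled cells at six-hour tail wounds, but only about 2% at laser-injured hearts, so I can't give you a figure for the cord. Cross in i114 and collect both channels at every time, checking bleed-through in single-transgenic siblings. Where both colours fill the same outline in a single slice, record a neutrophil. A red cell containing only green specks stays with the red-only macrophages. Plot the two populations separately, and time your pulse from the red-only curve.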